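A hurried reader of placental RNA data might decide that purified extravillous trophoblasts, the cells that invade the uterine wall, make remarkable amounts of hormone. But the antibody beads used to collect them also recover hormone-rich fragments of the placenta's surface. These stain weakly for the selecting marker, though simple trapping may contribute.

Food microbiologists face a related hazard. A PCR pattern commonly taken to mean one lineage of Listeria also occurs in some strains of another, which can be plentiful in fruit packinghouses. In either field, it takes an unrelated identifier, such as size or DNA sequence, to learn what the test has gathered.

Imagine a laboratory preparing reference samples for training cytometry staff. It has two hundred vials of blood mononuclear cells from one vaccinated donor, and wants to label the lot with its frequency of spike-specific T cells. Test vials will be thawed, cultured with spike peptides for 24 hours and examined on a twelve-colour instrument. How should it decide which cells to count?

The customary answer is to count those making the immune messenger IFN-γ. Once more, a single trait would confer membership, and any outsider with that trait would be enrolled. The messenger is the equivalent of the bead or PCR pattern. The outsiders are mucosal-associated invariant T (MAIT), γδ and natural killer cells, and including them would put an exaggerated value on every vial.

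Unlike the bacteria, these cells acquire the trait during the test. IFN-γ from true responders provokes them to make it, and after 24 hours they can be most of its producers. Subtracting a solvent-only DMSO control fails, since nothing provokes them there. Requiring the activation marker CD69 fails because they display it too.

The laboratory should therefore select live CD3+ cells, leaving out natural killers, then remove TCRγδ+ cells and Vα7.2+CD161-high MAIT cells. Only then should it count IFN-γ producers among CD4 and CD8 cells and subtract a control analysed the same way. Alternatively, it can get ahead of the bystanders by ending stimulation at about eight hours.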